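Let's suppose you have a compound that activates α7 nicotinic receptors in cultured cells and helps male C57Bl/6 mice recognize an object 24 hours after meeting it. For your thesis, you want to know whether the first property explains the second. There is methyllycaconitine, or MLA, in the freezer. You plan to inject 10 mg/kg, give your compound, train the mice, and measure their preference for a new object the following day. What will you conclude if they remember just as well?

You'll want to say that α7 isn't involved. But that follows only if you blocked it. MLA does so very well in vitro. In the mouse brain, your dose appears to occupy only about a sixth of the receptors, and a pure α7 drug could carry on through the others. Poor brain entry is the likely explanation, although the evidence is thin and the measurement might understate blockade in the living animal. Either way, you have to show that your blocker worked.

So first, test your regimen, because MLA doesn't give the same results in every lab. One group gets vehicle, another gets a known selective α7 agonist, and a third gets that agonist with your MLA dose. Use your own route, timing and task. If the agonist still outperforms vehicle with MLA on board, your negative result can't answer the question.

Second, when you design a new experiment, a workable approach is to let measured brain occupancy choose the blocker and dose. NS-6740 occupies nearly all brain α7 receptors at 10 mg/kg subcutaneously. We call it a silent agonist, because it desensitizes the receptor while barely opening the channel. You can give it 10 minutes before the agonist and 40 minutes before training. In your strain, sex and task, that abolishes the benefit of the partial agonist BMS-933043 at 0.3 mg/kg subcutaneously. Carryover to other agonists isn't established, so that pairing makes a useful reference.

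Third, ask whether your compound acts at serotonin 5-HT3A receptors, since NS-6740 also inhibits those at micromolar concentrations in vitro.

Fourth, give one group the blocker alone, ideally under conditions where untreated mice remember well enough for you to see impairment.

Then read the outcome. A properly controlled block, including one by MLA, supports α7 involvement. If the benefit persists and blockade is unverified, write "inconclusive" in your thesis and keep pursuing α7.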